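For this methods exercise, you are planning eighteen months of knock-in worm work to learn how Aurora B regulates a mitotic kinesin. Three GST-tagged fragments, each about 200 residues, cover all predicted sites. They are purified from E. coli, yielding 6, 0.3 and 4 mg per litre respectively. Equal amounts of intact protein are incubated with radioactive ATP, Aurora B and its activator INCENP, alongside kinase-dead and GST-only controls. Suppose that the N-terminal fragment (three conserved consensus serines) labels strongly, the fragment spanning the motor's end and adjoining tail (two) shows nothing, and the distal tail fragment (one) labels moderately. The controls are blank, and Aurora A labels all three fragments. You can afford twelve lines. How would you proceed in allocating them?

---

It is tempting to put all twelve lines into the four serines in the labelled fragments, so let's see whether the blank can justify excluding the other two for eighteen months.

The Aurora B preparation works, since it labels two fragments, and the blank controls argue against a contaminating kinase or labelling of GST. Too little substrate is no explanation either, because intact protein was matched.

But the blank fragment is also the one with a thirteen- to twentyfold lower yield. A kinesin motor is, from general knowledge, a single fold of roughly 340 residues, so this construct contains a broken piece of it. It may misfold or aggregate and bury its serines. Matching intact protein probably also meant adding more of a dirtier preparation, with chaperones, truncated products or buffer that could inhibit the reaction.

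Does Aurora A dispose of that worry? It shows that something in the fragment is accessible to a different enzyme. It might be labelling other residues, and it need not share the sensitivities of a kinase that depends on INCENP. Real selectivity is possible, but so is an artefact, and these data cannot separate them. Even the strong N-terminal signal tells us only that the fragment is a good substrate, which need not make it the important one in mitosis.

So I would keep all three regions in the genetics. I'd make six genotypes with two independent lines each: the three N-terminal serines changed to alanine, the middle pair to alanine, the distal serine to alanine, all six to alanine, and two genotypes held back. The all-six mutant would expose redundancy between regions. The four reserved lines would go to single sites or phosphomimetics in whichever region gives a phenotype.

While the first lines are being made, I'd retest Aurora B on a well-behaved construct containing the whole motor and adjoining tail, with and without the middle serines. That would help assign any phenotype to the right kinase.

I can't say that the middle pair are Aurora B targets, but I am confident they deserve two lines.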